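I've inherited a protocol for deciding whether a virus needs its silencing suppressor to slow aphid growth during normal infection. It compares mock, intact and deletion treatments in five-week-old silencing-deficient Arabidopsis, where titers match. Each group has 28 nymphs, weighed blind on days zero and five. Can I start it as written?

Nothing here records how the endpoint comes about. If a backup mechanism yields the same endpoint, a real loss goes unseen. I remember that an Alix protein fragment still captures its binding partner after losing one contact, because a second contact holds.

My aphids could stay light through either eating less or being poisoned, so I could wrongly dismiss the suppressor. The host mutation itself can apparently switch intact virus from deterrence to toxicity, though that needs confirming for my strain. Similar growth would vouch for neither the background nor the gene's irrelevance.

Before starting, I'll add wild-type plants, 12-hour electrical feeding recordings, and a recovery period on healthy wild types, all with matching mocks. Low ingestion with recovery suggests deterrence; undiminished ingestion without recovery suggests toxicity. I'll call the suppressor unnecessary as a trigger only if the deletion virus reproduces normal infection's mechanism.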